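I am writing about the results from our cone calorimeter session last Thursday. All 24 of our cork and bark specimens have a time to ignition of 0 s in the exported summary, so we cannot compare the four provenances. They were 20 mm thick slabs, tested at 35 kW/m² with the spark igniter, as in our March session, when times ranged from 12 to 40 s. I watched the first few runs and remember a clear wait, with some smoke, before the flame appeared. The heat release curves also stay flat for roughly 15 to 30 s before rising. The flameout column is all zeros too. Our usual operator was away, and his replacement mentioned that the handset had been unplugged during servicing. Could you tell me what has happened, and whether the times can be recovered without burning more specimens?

The ignition and flameout times were almost certainly never logged. The operator marks both by pressing handset buttons, so an unplugged handset would leave zeros in both columns. Your curves show that the specimens ignited after a normal delay, and you should be able to recover the times without more burns.

1. Back up the raw files, then check them for event markers in case only the export failed. Ask the operator about handwritten times or video too.
2. Export each heat release curve at full resolution. Confirm that time zero is the start of exposure and that the gas analyser delay has been applied.
3. Take ignition as the start of the steep, sustained rise, using one rule throughout, such as first exceeding 20 kW/m² and staying above it.
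4. Apply that rule to the March curves and compare with the recorded times. This gives you the offset and uncertainty, probably a few seconds. If the rise is ambiguous, use the jump in exhaust temperature as a check.
5. Enter the estimates and reprocess, since averages calculated from ignition will currently be wrong. Peak heat release is unaffected.

Flameout will be less certain because glowing char keeps releasing heat. Report the times as derived from heat release, and treat provenance differences of only a second or two cautiously. Before the next session, reconnect the handset and test its buttons in a dummy run.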